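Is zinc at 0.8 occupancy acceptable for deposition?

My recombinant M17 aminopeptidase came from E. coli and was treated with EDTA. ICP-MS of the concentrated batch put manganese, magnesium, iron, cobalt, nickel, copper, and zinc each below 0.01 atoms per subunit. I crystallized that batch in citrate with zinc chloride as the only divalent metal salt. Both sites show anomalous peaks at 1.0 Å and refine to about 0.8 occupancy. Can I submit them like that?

Yes, model both as partly occupied zinc. An occupancy of 0.8 can conceal manganese when an enzyme carries metal over from its expression host, and that possibility would call for fluorescence and measurements across the zinc edge. However, your elemental analysis shows that this batch was essentially empty before you supplied zinc, so there was nothing to carry over. Citrate competes for zinc and can readily explain the shortfall. Refine the two occupancies independently, confirm Zn–O distances around 2.0–2.1 Å, ligand-like B-factors, and a clean difference map, and then deposit.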